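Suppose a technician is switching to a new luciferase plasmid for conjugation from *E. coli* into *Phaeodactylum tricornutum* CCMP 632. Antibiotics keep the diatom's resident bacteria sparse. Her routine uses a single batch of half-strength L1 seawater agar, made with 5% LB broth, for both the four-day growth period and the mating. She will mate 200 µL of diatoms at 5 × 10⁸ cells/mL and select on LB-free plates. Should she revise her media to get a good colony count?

The single batch of agar is the important detail, because it means that the diatoms receive LB before mating.

Colonies arise from the cells mated, N, the colonies obtainable per cell, e, and the fraction of the mixture plated, f. The expected count is

C = N × e × f.

Here N = 0.2 mL × 5 × 10⁸ cells/mL = 10⁸. A harvest of H cells therefore supplies H/10⁸ matings.

For antibiotic-maintained CCMP 632, four days of growth with 5% LB more than doubles both H and e. Adjusting the density removes the difference in cell number but leaves the difference in e. At equal N and f,

C(plain)/C(LB) = e(plain)/e(LB) < ½.

This is the loss suffered by someone who saves LB for the mating plate. The technician's cells already grow with it, so she has no such loss to recover. A different plasmid can alter e and the size of the advantage, but the recipient culture and its preparation stay the same. She should run the new plasmid on her usual media.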